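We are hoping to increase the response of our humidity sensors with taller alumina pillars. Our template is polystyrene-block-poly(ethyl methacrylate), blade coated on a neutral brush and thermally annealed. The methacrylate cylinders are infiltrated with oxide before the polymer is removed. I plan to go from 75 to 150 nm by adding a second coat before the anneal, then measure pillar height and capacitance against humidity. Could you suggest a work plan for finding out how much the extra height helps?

First compare cross-sections of 150 nm templates made in one coat and in two, before committing any to sensors. Prepare a few of each, using a stronger solution for the single coat. Make sure recoating does not wash away much of the first layer, match the measured total thicknesses and anneal both sets side by side on your normal schedule. Look for cylinders that run from the substrate to the surface.

Adding a coat can change orientation as well as height. In the related PS-b-PMMA on neutral substrates, PMMA cylinders are vertical in two coats and random in one of equal thickness, while polystyrene cylinders are flat in two and vertical in one. Long annealing preserves those differences. If they arise from the layers ordering independently before they merge, your polymer could well show an effect too. Flat or tilted cylinders would make poor pillars, and you might wrongly conclude that height does not help.

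Should both routes give upright cylinders, use the easier one for this recipe. Should they differ reproducibly, adopt the coat count that gives upright cylinders for all the taller sensors.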